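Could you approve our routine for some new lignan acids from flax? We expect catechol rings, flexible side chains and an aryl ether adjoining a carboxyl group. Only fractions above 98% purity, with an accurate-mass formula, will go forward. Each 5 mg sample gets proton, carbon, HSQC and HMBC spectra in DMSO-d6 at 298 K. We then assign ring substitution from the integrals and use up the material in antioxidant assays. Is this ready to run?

Contaminant peaks are the usual concern with plant isolates, but your purity threshold makes them unlikely to confuse a whole-proton count.

The weaker point is that you take an inventory of a mobile molecule under just one set of conditions. If a site alternates between environments neither quickly enough to average nor slowly enough to give separate lines, its signal can become too wide to notice. The sharp peaks elsewhere give no warning.

This is the probable, though untested, reason why some salvianolic-type acids show too few aromatic and oxymethine protons in DMSO-d6. Your lignans share their ether beside a carboxyl, which is grounds for checking, though they may behave differently. Any loss would push you towards overly substituted rings. Carbon signals can fade as well, so all four spectra might agree on a wrong structure, and the assays would consume the sample you needed to correct it.

Add a checkpoint before any tube is emptied, regarding the DMSO-d6 count as a floor. Calculate missing H as formula H minus observed C–H minus exchangeable H, and check that each coupling has a partner. Samples whose assignments satisfy the formula can proceed. For the rest, add a few microlitres of D2O, reacquire and include any new peaks, however broad. If signals remain absent, repeat HSQC and HMBC warm, starting at 328 K, and try methanol-d4 or acetone-d6 if that fails. Assign substitution from the most complete data, and then release the material.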